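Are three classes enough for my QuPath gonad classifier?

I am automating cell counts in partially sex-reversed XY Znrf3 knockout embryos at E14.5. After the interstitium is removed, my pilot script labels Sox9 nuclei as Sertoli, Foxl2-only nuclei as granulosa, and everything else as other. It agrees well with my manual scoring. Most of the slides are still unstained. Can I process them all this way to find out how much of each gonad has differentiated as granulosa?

Add a Pax8 channel before staining the rest, and rename your granulosa class "candidate granulosa". These mutants accumulate feminised supporting-like cells, which can be Foxl2-positive and Sox9-negative, so your script and your eyes can agree on the same overcount. Cropping out the rete will not cure it, as Pax8 expression spreads into the poles.

Include Nr5a1 to define the somatic tissue. Train the Pax8 cutoff on negative-control background, using mesonephric tubules only to verify staining. A classifier trained on bright tubules would miss the weakly stained, Foxl2-rich cells you need to catch.

Split Foxl2 nuclei into possible supporting-like cells (Pax8-positive), mixed cells (Sox9-positive without Pax8) and candidates (neither). Export 100 × candidates / gonadal somatic cells for each pole, the centre and the mesonephric border, together with the equivalent figure for all Foxl2-positive, Sox9-negative nuclei.

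Read the difference as ambiguity. These rules have not been validated, Pax8 is not exclusive to supporting-like cells, and precursors can slip through. Your output stays provisional until you check it by single-cell RNA sequencing of individual gonads with matched controls.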